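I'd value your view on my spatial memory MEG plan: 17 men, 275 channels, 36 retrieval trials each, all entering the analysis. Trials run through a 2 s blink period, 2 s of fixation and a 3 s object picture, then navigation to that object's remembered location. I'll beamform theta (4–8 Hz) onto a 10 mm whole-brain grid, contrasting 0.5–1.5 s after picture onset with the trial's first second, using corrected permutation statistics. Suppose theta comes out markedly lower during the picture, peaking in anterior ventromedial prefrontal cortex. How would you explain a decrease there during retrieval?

Let's draw the timeline. From 0 to 2 s we have the blink period, from 2 to 4 s fixation, and from 4 to 7 s the picture. Our retrieval window sits at 4.5 to 5.5 s. Our baseline, the trial's first second, sits exactly where we have invited participants to blink.

A blink lasts a few hundred milliseconds and produces a field much larger than ordinary cortical signals, with substantial power extending into 4–8 Hz. We expect blinks in many baseline windows and few while people inspect the picture. Every trial enters the analysis, and no ocular correction is described. Small eye movements over the picture could contribute too, but they would tend to add power during retrieval, and should be minor beside the blinks.

Now we draw the eyes, just below and in front of anterior ventromedial prefrontal cortex. A beamformer suppresses outside sources imperfectly, and with a grid confined to the brain, residual ocular power appears at the nearest grid points. Only a small fraction of so large a signal needs to leak through to rival cortical theta. Subtracting that baseline gives us a marked decrease in precisely this location. Corrected permutation statistics won't protect us, because the difference is systematic across participants.

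So our likeliest explanation is blink contamination of the baseline, and we shouldn't interpret this contrast as retrieval-related theta suppression. We should move the baseline into fixation, say 1.25 to 0.25 s before picture onset, remove ocular components, and reject trials with residual artefacts in either window. We can confirm the cause by comparing blink counts from EOG, eye tracking or frontal sensors, and by extending the grid over the orbits. We should expect the original peak to move into the eyes, and the decrease to shrink, vanish or even reverse after reanalysis. Only what survives would need a memory explanation.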